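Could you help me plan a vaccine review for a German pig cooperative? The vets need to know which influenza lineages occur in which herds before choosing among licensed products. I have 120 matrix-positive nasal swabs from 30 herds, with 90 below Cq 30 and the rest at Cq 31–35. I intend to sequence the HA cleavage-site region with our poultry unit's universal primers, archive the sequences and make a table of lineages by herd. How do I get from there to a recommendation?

A table made that way could leave most herds blank and overrepresent whichever lineage the primers happen to fit. Primers validated mainly on birds can fail on most European swine swabs, even strong ones. Replace them with a pool of swine lineage pairs, rather than another degenerate universal pair.

1. Build separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences.
2. Design one pair for each, covering 180–230 bases across the cleavage site. Keep degenerate positions few, match the 3′ ends closely and relocate any poorly fitting primer.
3. Combine all pairs in a one-step RT-PCR at 0.2 µM per primer.
4. Run 48°C for 30 minutes and 94°C for 2 minutes, then 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes, adapting enzyme-specific steps to your kit.
5. Gel-purify, sequence and compare with lineage references.
6. Budget for roughly nine in ten successes below Cq 30 and few above, or about 85 sequences. The evidence is thin, and mismatch is the likely rather than proven cause, so revise this after a pilot covering every lineage.
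7. When a strong swab fails, amplify another segment. If that works, check HA primer fit before repeating.

For the herd table itself, run lineage-specific multiplex RT-qPCR first, since it copes better with weak swabs and mixed infections. Sequence its dropouts, which may carry primer or probe mismatches, and update the assay accordingly. Confirm that the two methods agree on a subset.

Finally, compare each herd's lineages with those each vaccine covers, marking untyped herds as unknown. If the choice depends on fine clade differences, obtain longer sequences.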